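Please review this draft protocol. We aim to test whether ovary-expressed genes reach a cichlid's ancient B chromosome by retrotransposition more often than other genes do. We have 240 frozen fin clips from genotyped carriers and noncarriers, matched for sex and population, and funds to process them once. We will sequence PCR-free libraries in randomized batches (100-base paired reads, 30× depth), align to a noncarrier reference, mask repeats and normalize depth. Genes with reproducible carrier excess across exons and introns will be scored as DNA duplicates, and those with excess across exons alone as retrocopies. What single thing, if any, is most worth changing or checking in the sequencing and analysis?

We can start with whether the depth differences will be trustworthy. Matching for sex and population, PCR-free libraries and randomized batches deal with the main sources of spurious excess, and 240 fish at 30× give ample power to see an extra copy. The harder issue is whether excess confined to exons must mean that the copy has no introns.

Let's draw a gene that reached the B long ago as a complete DNA duplicate. Its introns accumulate substitutions, indels and transposon insertions, while its exons change more slowly for as long as selection maintains them. Now we align its 100-base reads to a reference containing only the A chromosome version. Exonic reads map, diverged intronic reads are clipped or lost, and repeat masking removes more of the intronic evidence. We see excess across exons alone and score a retrocopy. Every carrier shares that divergence, so the error reproduces perfectly.

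For young copies this would hardly matter, but on an ancient B it could affect many of the older ones. Nor can we treat it as random noise. If ovary-expressed genes are preferentially conserved on the B, perhaps because they aid its transmission through females, their DNA duplicates would be preferentially misclassified, producing exactly the enrichment we are testing for.

What separates the two histories is structure. A retrocopy joins exon directly to exon, whereas a DNA duplicate retains intervening sequence, however diverged. Our reads can span those boundaries, and pooling carriers provides plenty of depth for local assembly, so we need not spend the single sequencing budget differently.

The serious risk is therefore misreading old DNA duplicates as retrocopies, and we should change the scoring rule. We assemble each candidate's exon boundaries, including clipped reads and unmapped mates, and call a retrocopy only when carrier-specific exon–exon junctions support it. Copies with intronic flanks count as DNA duplicates, and those with neither remain unclassified.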